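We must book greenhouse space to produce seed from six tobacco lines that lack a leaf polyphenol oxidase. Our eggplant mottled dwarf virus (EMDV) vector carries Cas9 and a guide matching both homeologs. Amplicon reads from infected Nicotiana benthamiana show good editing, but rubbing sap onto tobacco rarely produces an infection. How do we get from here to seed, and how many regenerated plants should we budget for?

Most people would graft tobacco onto N. benthamiana, expecting the growing shoot to import virus, and then treat leaf editing as plant yield. Following the cells gives a different plan.

A cell needs the vector to be edited. Tobacco rootstocks give roughly threefold more editing than tobacco scions, probably through wider infection, although evidence is limited. So graft N. benthamiana onto tobacco, heal for seven days, inoculate the scion, and culture young, symptomatic rootstock leaves.

Sequencing samples all the cells in a leaf, giving f = indel reads / total reads. Shoots arise from only a few cells, apparently favoring uninfected ones, so the edited fraction of plants is about f/2.

Complete knockouts need every copy disrupted and are rarer still. With well-edited leaves, budget for one in seven. Then N = lines needed / expected fraction = 6 / (1/7) = 42 on average, so allow about 65.

Genotype both homeologs and test for virus by RT-PCR. Keep infected knockouts, self the plants, and confirm inheritance and virus loss in their progeny.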